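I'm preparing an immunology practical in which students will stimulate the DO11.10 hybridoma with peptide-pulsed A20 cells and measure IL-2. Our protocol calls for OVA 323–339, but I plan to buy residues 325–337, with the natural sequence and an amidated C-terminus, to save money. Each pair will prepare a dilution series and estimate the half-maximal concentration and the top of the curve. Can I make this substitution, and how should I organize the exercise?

Yes, make the substitution. That peptide keeps full activity in this assay.

Shortening this epitope causes trouble when the cut comes closer to the core, which begins at 329. A peptide starting at 327 has only two flanking residues and is about sevenfold less potent, with a plateau about a third lower. One starting at 328 barely works. Yours starts at 325, so it retains all four native residues from P-4 to P-1. It also contains the overlapping 327–335 register, but that doesn't prevent a full response. You need no redesign and no extra comparison of lengths.

1. Order the peptide exactly as you describe it, with the amide written explicitly on the form and no substitutions in the flank or core.

2. Make the stock by molarity, using the new molecular weight and the supplier's stated peptide content. You are moving from seventeen residues to thirteen, so convert any doses that the old protocol gives by mass. Freeze single-use aliquots.

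3. Have each pair prepare a serial dilution over the molar range in your existing protocol, from background to saturation. There is no reason to raise the doses to compensate for the shorter length.

4. Keep the A20 and hybridoma cell numbers, pulsing conditions and incubation time as they are. Include replicate wells and a control with both cell types but no peptide.

5. Collect the supernatants and measure IL-2 against a standard curve, diluting any samples that exceed its range.

6. Ask the students to plot IL-2 against log peptide concentration and fit a sigmoid curve. They should report the midpoint and plateau separately, since these describe sensitivity and maximal output respectively.

Update the peptide name and molecular weight in the handout, and buy 325–337 amide for the class.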